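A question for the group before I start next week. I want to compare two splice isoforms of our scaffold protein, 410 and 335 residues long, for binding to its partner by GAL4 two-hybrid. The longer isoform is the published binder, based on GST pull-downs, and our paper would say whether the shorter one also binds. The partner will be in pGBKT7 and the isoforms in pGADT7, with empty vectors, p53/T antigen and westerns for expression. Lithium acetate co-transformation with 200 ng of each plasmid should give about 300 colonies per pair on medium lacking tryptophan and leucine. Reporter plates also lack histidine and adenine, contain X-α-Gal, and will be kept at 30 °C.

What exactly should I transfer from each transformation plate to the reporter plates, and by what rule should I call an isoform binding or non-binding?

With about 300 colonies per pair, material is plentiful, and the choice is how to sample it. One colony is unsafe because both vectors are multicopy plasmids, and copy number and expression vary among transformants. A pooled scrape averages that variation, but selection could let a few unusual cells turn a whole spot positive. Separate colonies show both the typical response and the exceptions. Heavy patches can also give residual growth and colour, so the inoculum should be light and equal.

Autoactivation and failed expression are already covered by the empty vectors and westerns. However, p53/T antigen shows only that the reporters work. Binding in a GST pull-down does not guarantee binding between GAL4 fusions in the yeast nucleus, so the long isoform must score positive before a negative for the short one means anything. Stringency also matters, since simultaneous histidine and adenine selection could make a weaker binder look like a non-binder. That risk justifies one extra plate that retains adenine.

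The rule must also say what a mixed result means. One blue clone in eight could be a reporter mutant or a real interaction that seldom crosses the threshold, and eight clean controls could not separate those readings. Only rates measured in larger samples can do that.

Nothing in this setup predicts a mixed result. It is simply an observed property of the assay that some biochemically genuine pairs respond in only one colony in five to one in twenty. How commonly this happens is unknown, but demanding a majority would reject such pairs. The long isoform's own fraction will show whether it applies here.

Pick 100 colonies individually from each test and empty-vector transformation. Patch each lightly onto the reporter plate, the milder plate and a plate selecting only for the plasmids. At day five, count blue, growing patches over viable clones.

Call binding when the reporter fraction exceeds both empty-vector rates in two independent transformations. Six in 100 against none gives a Fisher's exact P of about 0.03. An excess only on the milder plate is suggestive. Report an expressed short isoform that stays at background as “no interaction detected”, provided the long isoform is positive, and otherwise treat the negative as inconclusive.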